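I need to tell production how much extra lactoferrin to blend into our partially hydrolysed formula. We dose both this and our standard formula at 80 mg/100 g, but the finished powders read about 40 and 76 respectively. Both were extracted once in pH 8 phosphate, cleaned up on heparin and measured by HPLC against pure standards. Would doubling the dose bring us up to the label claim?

Check spike recovery in both powders first, because the shortfall may be analytical. Plain phosphate often works, but laboratories disagree on hydrolysed formula, for untested reasons. Extract twice, warm, and calculate 100 × (spiked − unspiked) / added.

Below 90%, use pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Consider two or three extractions, as you are under 100 mg/100 g. Binding tolerates this urea, the additives work best combined, and higher pH reduces their recovery. That evidence is one laboratory's, so spike again before changing the dose.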